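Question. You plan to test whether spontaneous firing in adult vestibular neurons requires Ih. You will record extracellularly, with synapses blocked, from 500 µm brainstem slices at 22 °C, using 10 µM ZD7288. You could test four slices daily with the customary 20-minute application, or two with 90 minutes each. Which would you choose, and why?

Model answer. The customary endpoint comes from faster preparations. Wherever quick cases set the finishing time, slow ones are scored as unable. Mutant worms that clump after washing, for instance, start late towards an odour, so a standard assay probably understates their attraction.

Here the late starter may be the drug. In equally thick, cool adult spinal slices, limited evidence puts nearly complete Ih block at 70–90 minutes, probably partly through slow penetration. If brainstem behaves similarly, the short application would undercount dependent neurons, and extra slices would only repeat the error.

I would choose 90 minutes and measure firing in the last five. Because the delay is only suspected in brainstem, I would first voltage-clamp a few neurons at matching depth, temperature and flow, then adjust the exposure to when Ih is almost fully blocked.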